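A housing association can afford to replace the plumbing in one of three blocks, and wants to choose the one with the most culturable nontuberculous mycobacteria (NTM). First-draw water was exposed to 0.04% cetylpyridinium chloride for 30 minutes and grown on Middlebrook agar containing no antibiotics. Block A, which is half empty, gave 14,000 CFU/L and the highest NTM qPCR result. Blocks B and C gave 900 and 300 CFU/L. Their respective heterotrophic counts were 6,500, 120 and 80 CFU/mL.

**1. Do culture and qPCR together justify funding Block A?**

They do not yet. Its heterotrophic count is a rough warning that competitors surviving treatment may dominate the plates. Stagnation can boost both those organisms and NTM, so high qPCR cannot verify the colonies.

**2. What must be done before choosing?**

Identify at least 10% of each sample's colonies, chosen randomly, by MALDI-TOF with bead beating, a mycobacterial library and a positive control. Check unknowns by acid-fast staining or sequencing. Multiply each count by its own ratio of NTM isolates to isolates analyzed. Supposing A's share were 5% and B's were 90%, they would stand at 700 and 810 CFU/L, and A's fifteenfold lead would vanish.

**3. Would that outcome send the money to Block B?**

It would not settle the matter, because overgrowth can mask NTM and the treatment kills some. Report A's culture as compromised, alongside its qPCR. Before committing funds, resample it at several volumes, adding antibiotic-containing medium with checked recovery.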